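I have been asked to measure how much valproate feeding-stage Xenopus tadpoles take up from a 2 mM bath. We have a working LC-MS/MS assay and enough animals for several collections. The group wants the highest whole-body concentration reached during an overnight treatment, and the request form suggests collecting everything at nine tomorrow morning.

I cannot assume that morning gives the maximum. These tadpoles have working livers and kidneys, and uptake or clearance may change while the bath stays constant. In larval zebrafish, valproate can fall overnight to about a third of its one-hour level. That evidence is mixed and may not transfer to frogs, so I will check by sampling at 5 and 30 minutes and 1, 3, 8 and 18 hours. I will calibrate down to 0.1% of the bath, since uptake may be slight, and report the highest measured level with its time.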